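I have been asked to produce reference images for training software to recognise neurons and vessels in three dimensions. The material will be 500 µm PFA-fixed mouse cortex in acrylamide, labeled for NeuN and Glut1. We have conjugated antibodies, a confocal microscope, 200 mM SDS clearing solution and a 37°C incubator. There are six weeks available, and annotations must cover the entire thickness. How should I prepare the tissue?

With that much time, I could let the preparation run as long as I liked. But a step that both enables and injures tends to have a best dose, beyond which output drops. In bacterial gene editing, supplying too many DNA-donating cells can reduce the number of edited recipients, because repeated mating kills them.

SDS is what I could oversupply. It opens the tissue to antibodies, but probably also damages their epitopes. If I overdo it, deep cells and vessels may go unlabeled, and I will teach the software to call them background. Normal DAPI and a handsome surface would not warn me.

For sections like mine, labeling can be best after one to two days and already shallower after three. Reports from other labs are mixed, so I need my own depth profiles, whatever the transparency. I will clear pieces from three mice for one, two and three days at 37°C, stain for 18–24 hours, and image with unchanged settings. For each antibody, I will compare corrected brightness and how deep it stays above half its maximum. Then I will take the duration that suits both, stain for three days, and confirm labeling at the centre before annotating.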